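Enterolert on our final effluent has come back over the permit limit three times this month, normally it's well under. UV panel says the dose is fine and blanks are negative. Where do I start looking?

Start with effluent solids and UV transmittance on those three days. Particles shield enterococci, and the panel's calculated dose can look fine if it relies on a fixed transmittance value. Compare the failures with TSS, peak flow, rainfall and clarifier records, and measure transmittance at 254 nm yourself. If it is below design (often 55 to 65%) or solids are up, run another bank while you address the carryover.

Next, inspect the channel. Clean fouled sleeves, replace overdue lamps, verify the intensity sensor, and check for high water or a leaking bypass gate. Clean the downstream channel and sampling point too, since sloughing biofilm causes occasional spikes.

The quickest way to separate these is to sample at peak flow before UV, immediately after it, and at the compliance point, diluting the first 1:100. High counts straight after UV mean poor disinfection or an unusually heavy incoming load, while a rise farther down means recontamination.

If the plant checks out, split a sample with another lab for EPA Method 1600 and have some positive wells confirmed. Clean blanks don't exclude false positives from other effluent bacteria, especially if incubation strays from 41 ± 0.5 °C or exceeds 28 hours. Meanwhile, treat the three results as valid and report them as your permit requires.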